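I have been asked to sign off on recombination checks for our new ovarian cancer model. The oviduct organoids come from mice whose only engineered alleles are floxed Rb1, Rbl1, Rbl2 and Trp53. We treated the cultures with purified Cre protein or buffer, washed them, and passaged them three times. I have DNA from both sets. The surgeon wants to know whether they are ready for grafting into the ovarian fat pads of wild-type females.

A rushed verdict of "RB family loss, so hold everything for thymus checks" would blame these mice for a transgene they lack. That danger arises with Pax8rtTA;TetOCre, which recombines in thymic epithelium without doxycycline, allowing RB family inactivation to cause fatal overgrowth. Our Cre was a protein added to a dish, and the recipients have neither Cre nor floxed alleles. Their thymi have nothing to recombine.

I will run the ordinary PCR for intact and deleted alleles, comparing Cre-treated with buffer-treated cultures. If all four loci are efficiently deleted only after Cre, grafting can proceed.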